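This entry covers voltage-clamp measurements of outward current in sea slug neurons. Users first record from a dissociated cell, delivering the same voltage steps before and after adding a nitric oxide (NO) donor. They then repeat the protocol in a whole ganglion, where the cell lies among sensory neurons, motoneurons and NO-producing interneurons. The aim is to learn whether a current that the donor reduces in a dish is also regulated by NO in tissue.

A quick comparison could label the current insensitive in tissue when local NO has already suppressed it as far as NO can. This is called occlusion.

1. Match the donor dose, voltage steps and timing across preparations, so that the responses are comparable.
2. Incubate separate ganglia with NO synthase inhibitors. This matters most, because it gives a saturated pathway room to respond. Start with 1 mM L-NAME plus 100 µM 7-nitroindazole for one to two hours, adjusting the time until recovery levels off.
3. Hold control ganglia in vehicle equally long, because currents change as preparations age.
4. Apply the donor, which needs no synthase, and compare the change in current between groups. Recovery toward the dissociated-cell response supports occlusion.
5. If nothing recovers, examine incomplete inhibition, drug access, synaptic currents and culture effects, since each could explain the difference.

Do not substitute cadmium, which can reduce NO synthesis and silence calcium-activated potassium currents. The evidence comes from one snail cell type, so check with an NO scavenger, which should increase the baseline current here.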